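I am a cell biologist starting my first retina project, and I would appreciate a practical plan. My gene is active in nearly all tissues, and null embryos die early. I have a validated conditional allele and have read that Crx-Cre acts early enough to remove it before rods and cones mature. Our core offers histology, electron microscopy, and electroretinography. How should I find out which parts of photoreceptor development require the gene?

Your biggest decision comes before any breeding, because different mice go by the name Crx-Cre. You want BAC-Crx-Cre, made from a 219-kb bacterial artificial chromosome. The alternative, driven by a 12-kb promoter, also deletes in the retinal pigment epithelium and portions of the brain. With a gene as vital as yours, it can distort the retinal layers and make the whole animal ill, inflating the role you assign to photoreceptors. Under the BAC driver, the same deletion may leave a well-grown mouse with a properly layered retina that fails to make outer segments.

Begin by getting the construct's identity in writing from whoever provides it. Next, map its activity with a tdTomato reporter. Rods and cones should fluoresce and the pigment epithelium should not. Record what happens in bipolar cells, since they express Crx as well.

For experimental litters, pair flox/flox mice with Cre-positive flox/+ mice. Assuming no linkage, 25% of the pups will be knockouts and 25% will be Cre-negative flox/flox controls. Fertile knockouts bred to flox/flox mates raise both shares to 50%. Establish deletion by immunostaining, because protein from inner retinal neurons can make a lysate look unchanged.

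Collect the first eyes nine days after birth. Ask the core for layer histology and electron micrographs of basal bodies, connecting cilia, and early discs. Schedule electroretinography at roughly day 15, followed by histology at roughly day 17, when just a few nuclear rows may survive. Later recordings would confuse degeneration with failed development, and recordings alone will not reveal a poor driver choice.

Treat whorls, slow growth, or crooked incisors as reasons to look for recombination beyond the neural retina. If nothing goes wrong, ask whether a paralog is compensating. This guidance has a small evidence base, and the cause of the whorls is unsettled, so keep the reporter cross even if time is short.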